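Small-angle X-ray scattering is meant to measure the repeating structures inside tissue. Embed muscle in Technovit 9100 first, however, and its filament spacing can shrink, while collagen's peaks disappear unexplained. The evidence is thin, but notice the general difficulty: preserving a sample can alter the very quantity you came to measure.

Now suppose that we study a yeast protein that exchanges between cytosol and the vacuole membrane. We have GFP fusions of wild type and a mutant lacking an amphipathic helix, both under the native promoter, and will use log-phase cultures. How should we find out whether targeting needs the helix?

We are asking how material divides between a loose state and an attached one. Any preparation that retains them unequally rewrites the answer. Fixing and permeabilizing would be our embedding step, although the mechanism needn't match. In mammalian cells, a mutant that has lost most of its targeting can look normal afterwards, probably through loss of soluble protein, even while other mutants look dispersed. Genuine targeting can vanish too. We could therefore misjudge our helix in either direction.

Results vary between constructs and laboratories, and yeast needs its own check. So start with living cells, and label the vacuole membrane with FM4-64. Make your mask from that channel, subtract background, and divide the GFP inside it by the whole cell's GFP. Do this for 20–30 cells per strain, including a free GFP baseline. Check any fixed preparation against those values, and judge the helix on the live comparison with wild type.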